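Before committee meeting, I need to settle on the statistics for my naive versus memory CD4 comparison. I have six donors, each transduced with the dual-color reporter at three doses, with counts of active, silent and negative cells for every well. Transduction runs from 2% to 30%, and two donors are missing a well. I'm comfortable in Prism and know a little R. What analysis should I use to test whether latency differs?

I'd use a paired t test on one latency summary per subset per donor. It's easy to defend and correctly treats your six donors as the replicates.

1. For each well, define latency as silent divided by silent plus active. Analyze its logit, which is simply ln(silent/active), adding 0.5 to both counts throughout if you have zeros. Negative cells only enter the transduction rate.
2. Check the wells near 2% against untransduced controls, because a little background in the silent gate can inflate latency considerably. Flag wells with fewer than about 100 transduced cells.
3. Calculate the memory minus naive logit difference at each dose, then average within each donor. Where a well is missing, omit that dose from both subsets for that donor, keeping all six donors.
4. In Prism, test those six differences against zero with a two-sided one-sample t test, which is equivalent to the paired test. Exponentiate the mean and its 95% confidence limits to report an odds ratio.
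5. Plot latency against percent transduction for both subsets. At higher transduction, more cells carry multiple copies, which probably supply more Tat, and one active copy masks silent ones. If memory cells transduce better, that alone could make them look less latent. This may not hold in every system, so check your plot for a downward slope and repeat the comparison using wells with similar transduction within each donor. If the two results disagree, lead with the matched one.

As a supporting analysis, or if the difference varies with dose, fit a beta-binomial mixed model using the R package glmmTMB, with one row per well:

glmmTMB(cbind(silent, active) ~ subset + factor(dose) + (1|donor) + (1|donor:subset), family = betabinomial, data = d)

This uses every available well, and adding subset:factor(dose) tests dose dependence, though its p values can be optimistic with six donors. To compare at matched infection, replace factor(dose) with log(percent_transduced), provided the subsets' ranges overlap. Avoid chi-square tests on pooled counts, which treat cells as independent replicates. Wilcoxon is also limiting here, since it only reaches significance if all six donors agree.

For the committee, show percent latent as six connected pairs, with the odds ratio and confidence interval alongside.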